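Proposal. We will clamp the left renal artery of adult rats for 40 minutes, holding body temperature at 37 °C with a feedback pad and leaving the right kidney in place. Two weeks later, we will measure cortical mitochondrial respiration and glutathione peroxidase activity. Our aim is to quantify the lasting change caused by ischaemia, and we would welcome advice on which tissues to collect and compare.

Review. Variable temperature during clamping is the usual objection to this model, but your feedback pad deals with that.

I am more concerned that a local injury leaves an inviting control in the same body. When a benchmark responds to the experiment, its response becomes part of the reported effect. Microscopists see this with the calcium dye Fura-2, where dividing one signal by another supposedly cancels fading, yet unequal fading moves the ratio while calcium stays constant.

Your right kidney would be that second signal, exposed to extra work and to whatever the left releases. After 14 days of one-sided ureteral obstruction in mice, the opposite kidney's mitochondria can be substantially impaired, while their glutathione peroxidase can rise. For ischaemic rats this is only a suspicion. If it holds, comparing sides would understate the respiratory loss and could invent an enzyme deficit on the left.

Since agreement between sides could mean that both are affected, add rats that undergo the same surgery without clamping, and collect them at two weeks. Process sham, right and left kidneys together at equal protein concentration, and estimate the injury against sham. For each endpoint separately, accept the right kidney as normal only if its confidence interval against sham excludes a difference large enough to matter.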